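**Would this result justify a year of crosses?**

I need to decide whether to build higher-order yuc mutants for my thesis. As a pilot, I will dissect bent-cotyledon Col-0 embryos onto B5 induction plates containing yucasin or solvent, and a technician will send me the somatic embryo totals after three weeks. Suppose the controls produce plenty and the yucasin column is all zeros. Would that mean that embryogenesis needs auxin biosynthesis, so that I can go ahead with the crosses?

**Best answer**

That column would be inconclusive. Arabidopsis embryos of this kind all die when they go directly from dissection onto yucasin, and dead tissue scores zero whether or not embryogenesis needs the pathway. Given a day without the drug first, they survive well enough to assay.

Ask your technician for the number of living explants at one week and at scoring. Also divide the pilot batch three ways: yucasin immediately, the same dose after one day on drug-free induction medium, and matched solvent throughout. Move all three groups to fresh plates on day 1.

Early exposure is probably the killer, though the dose or stock could be at fault. If only the immediate group dies, keep the delay. If both drug groups die, try less yucasin or a new stock, and if the controls die too, examine your handling, medium and solvent.

Count the pilot in favour of the crosses only when living, growing treated explants make fewer embryos than their controls.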